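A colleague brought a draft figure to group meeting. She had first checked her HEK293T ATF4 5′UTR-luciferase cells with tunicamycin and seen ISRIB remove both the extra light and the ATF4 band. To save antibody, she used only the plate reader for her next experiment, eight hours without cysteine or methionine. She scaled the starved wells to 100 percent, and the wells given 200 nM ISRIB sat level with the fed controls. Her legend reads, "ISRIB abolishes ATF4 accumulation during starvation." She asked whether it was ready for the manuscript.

The legend needs the blot she skipped. In cells deprived of these amino acids, ISRIB can flatten the reporter while the ATF4 band settles somewhere between its fed and starved intensities. Her validation supports the reporter under ER stress only. For now, she can say that reporter induction was blocked.

Her scaling also hides how large the induction was. She should go back to the counts and divide starved by fed. Starvation usually gives a modest response, so a remainder could easily be lost in the scatter.

She should then repeat the experiment with fed, starved and tunicamycin-treated cultures, splitting each between vehicle and ISRIB and taking both luminescence and protein samples at eight hours. For each assay, the fraction inhibited is (S − I)/(S − U), where U is the fed value, S the stressed value and I the stressed value with ISRIB. If S barely exceeds U relative to the variation among replicates, that fraction should not be trusted. The figure should show both fractions, and any sentence about ATF4 accumulation should follow the blot.

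A surviving band would be no reason to discard her ISRIB, provided it still blocks the tunicamycin response. Nor would persistent eIF2α phosphorylation, which lies upstream of the drug's action. To pursue the remainder, she could run a dose series to see whether suppression levels off, assay ATF4 transcript and protein turnover, and starve cells expressing a luciferase that lacks the upstream open reading frames. That last control would show whether the cells simply struggle to make the enzyme.

Nobody can tell her in advance how large a gap to expect. Its cause is unsettled, and the evidence is limited to a single line and concentration, with the assays taken at different times. Her matched harvest will supply the answer for her cells.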